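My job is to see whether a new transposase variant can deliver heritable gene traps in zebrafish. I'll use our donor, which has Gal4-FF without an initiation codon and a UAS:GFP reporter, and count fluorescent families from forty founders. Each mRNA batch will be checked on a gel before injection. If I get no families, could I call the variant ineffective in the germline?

Degraded mRNA is the usual worry, and the gel deals with it.

But I'd be judging one process by the output of another that may barely work. When a readout is too feeble to register successes, good and bad treatments both score zero.

My readout needs an attenuated activator to function as a fusion at native expression levels. Such traps can give no lines even with working transposase, probably because the signal is undetectable. I could wrongly condemn a good enzyme.

I'll make the donor with Gal4-VP16 instead, since its feared toxicity isn't evident in fusion lines. Because the evidence covers just one backbone, I'll first compare both donors at 25 pg, with and without 25 pg of standard transposase mRNA, imaging identically on day three. If Gal4-FF is dimmer it goes, and I'll raise founders for both the standard and variant enzymes using the Gal4-VP16 donor.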